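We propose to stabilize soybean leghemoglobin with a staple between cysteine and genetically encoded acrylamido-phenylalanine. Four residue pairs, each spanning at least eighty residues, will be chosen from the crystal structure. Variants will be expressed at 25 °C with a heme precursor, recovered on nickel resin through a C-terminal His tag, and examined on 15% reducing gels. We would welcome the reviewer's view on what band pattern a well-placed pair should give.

Review: These chains will carry a purification handle, and pass over a column, while they may still be able to form covalent bonds. Whenever ring closure competes with joining to a neighbour, the mixture of products can reflect the molecule's surroundings as well as its geometry.

Ideally, a good pair would give one band running ahead of the parent. In sperm whale myoglobin, however, His-tagged, nickel-purified variants with this electrophile can form dimers and oligomers at sites that give mostly monomer without the tag. The reason is unknown. For leghemoglobin this is only a suspicion, but I would not be surprised by a ladder of heavier bands, and the proposal would leave you reading it as poor placement.

Please start with tag-free genes and ion exchange, choosing the exchanger and pH from leghemoglobin's own isoelectric point and stability. The cation exchange at pH 6 used for myoglobin should not simply be copied. Check fractions for truncation, and incubate the pool overnight near pH 8.5 before running the gel. If the untagged protein is hard to purify, take one pair through both routes. Should the tagged route be causing trouble, its heavy bands ought to be much weaker in the untagged preparation.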